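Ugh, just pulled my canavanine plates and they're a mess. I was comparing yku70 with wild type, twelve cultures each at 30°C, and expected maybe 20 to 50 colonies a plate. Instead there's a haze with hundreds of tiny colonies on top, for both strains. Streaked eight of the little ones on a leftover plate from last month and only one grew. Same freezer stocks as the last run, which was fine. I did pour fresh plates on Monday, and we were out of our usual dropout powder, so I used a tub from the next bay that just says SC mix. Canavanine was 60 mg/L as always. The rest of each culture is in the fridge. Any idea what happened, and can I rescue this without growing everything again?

The borrowed SC mix almost certainly contains arginine, which competes with canavanine for uptake through Can1 and lets sensitive cells grow. That fits the haze in both strains and seven of eight colonies failing on an old plate. The eighth may be a real mutant. Degraded canavanine, or adding it to very hot agar, is the runner-up.

You can very likely rescue this from the refrigerated cultures, since several days at 4°C should barely change the mutant fraction.

1. Get powder explicitly labeled as lacking arginine, or use yeast nitrogen base with ammonium sulfate, 2% glucose and only the supplements your strains require. Add filter-sterilized canavanine to 60 mg/L once the agar has cooled to about 55°C, using fresh stock if yours is doubtful.

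2. Test the batch with wild type at your usual plating density and a known can1 mutant, or the colony that regrew. Include an old plate if any remain. Two days should show whether the background is clean. If you have enough culture for two platings, run this alongside the real thing.

3. Resuspend each culture thoroughly, keeping all 24 separate, and note the remaining volumes. Wash in water and plate your usual number of cells. Don't regrow them first, because that changes the mutant distribution.

4. Make fresh viable counts on YPD and compare them with the originals, in case the strains survived storage differently.

5. Count after three days at 30°C, and correct the rate calculation for the fraction of each original culture plated. Make sure the incubator isn't running warm, since yku70 is temperature sensitive.

Don't count the big colonies on the bad plates, because background growth allowed new mutants to arise after plating. If the haze persists without arginine, replace the canavanine with a different lot. You only need to start over if viability has dropped substantially or there is too little culture left to give useful counts.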